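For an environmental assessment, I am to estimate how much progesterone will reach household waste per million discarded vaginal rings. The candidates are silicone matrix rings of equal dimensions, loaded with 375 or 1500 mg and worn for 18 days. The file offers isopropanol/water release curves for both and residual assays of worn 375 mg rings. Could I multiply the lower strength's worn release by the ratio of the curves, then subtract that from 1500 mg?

My waste figure is whatever the wearer doesn't receive, so everything rests on release during wear. For this kind of ring and wear period, that amount barely rises from 375 to 1500 mg. The solvent curves differ about threefold. Using their ratio would exaggerate delivery and understate what gets thrown away.

I'll call the mean release from worn 375 mg rings R, which is 375 mg minus their mean residue. My provisional residue for the stronger ring is then about 1500 − R. The proposed calculation gives about 1500 − 3R, leaving roughly 2R per ring out of the waste stream.

For the final report I want a direct measurement. I'll request a few 1500 mg rings worn for 18 days and have their remaining progesterone extracted by the same assay. Conveniently, milligrams per ring equal kilograms per million rings.

The developers should also hear that nearly all of the additional 1125 mg will be discarded. I'll draft with 1500 − R today and substitute the measured residue when it arrives.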